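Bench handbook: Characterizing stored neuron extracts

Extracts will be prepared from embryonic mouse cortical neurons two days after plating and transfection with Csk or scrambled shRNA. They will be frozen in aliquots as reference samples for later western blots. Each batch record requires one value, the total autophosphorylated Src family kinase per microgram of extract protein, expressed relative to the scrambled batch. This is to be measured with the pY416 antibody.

A whole-lysate blot is the correct assay here. Csk knockdown in these neurons calls for more when the question is whether the kinases are affected at all, because their surface-associated share of pY416 grows with little change in the total. That question requires a surface pull-down compared with its input. The batch record, though, asks for the total itself. A pull-down recovers only the kinase that remains attached to surface proteins, so it would leave out part of what you need to count.

1. Rinse knockdown and scrambled cultures with cold PBS and harvest them in the same session. Matched handling keeps preparation differences out of the comparison.
2. Lyse the cells completely in a buffer containing protease and phosphatase inhibitors. SDS is acceptable, because no protein associations need to survive, but the phosphorylation must be protected.
3. Sonicate, and measure protein with a detergent-compatible assay. The recorded value is per microgram, so any error here passes straight into it.
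4. Divide the extracts into single-use aliquots. This spares later users the effects of repeated thawing.
5. Run equal amounts of both extracts on one gel, with a short dilution series. The series shows whether the bands lie in the range where signal follows amount.
6. Transfer, stain for total protein, block in BSA, and probe for pY416. The stain lets you correct for uneven loading and transfer.
7. Probe for Csk as well, to verify that the knockdown batch is what its label says.
8. Subtract background, divide each pY416 signal by its lane's protein stain, and divide the knockdown value by the scrambled value. This gives the relative total that the record requires.

Expect the two batches to be close. That similarity is an accurate description of how much autophosphorylated kinase the tubes contain. Enter the whole-lysate value as total pY416 and release the aliquots for use.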